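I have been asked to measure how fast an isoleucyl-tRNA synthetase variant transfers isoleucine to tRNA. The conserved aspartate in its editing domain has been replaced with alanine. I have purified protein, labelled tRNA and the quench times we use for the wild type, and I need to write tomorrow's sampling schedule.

I should plan for a slower enzyme. Although far from the synthetic site, this substitution can slow synthesis severalfold, so our usual schedule could miss the plateau. Unchanged transfer in the *E. coli* mutant guarantees nothing for other orthologues.

I will start from one third of the wild-type rate if ours is a eukaryote-like bacterial enzyme, and otherwise allow for anything up to fivefold slowing. The evidence is thin, so I will first divide background-corrected product at three wild-type half-lives by that at forty. About 0.88 means unchanged transfer, while 0.5 means tripling my times.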